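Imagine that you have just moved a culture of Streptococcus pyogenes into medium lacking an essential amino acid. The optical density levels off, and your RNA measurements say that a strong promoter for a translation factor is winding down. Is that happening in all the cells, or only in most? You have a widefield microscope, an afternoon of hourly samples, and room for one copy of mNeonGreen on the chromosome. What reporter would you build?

Those of you trained on E. coli will add an ssrA tag ending in ASV. In this organism, you would barely see your cells, even before starvation. Choose for visibility first, then take the mildest tag that fades enough. Here that means the species' own tag ending in LDD, the supposedly stable control. Cells stay visible, yet lose about half their fluorescence three hours after translation stops. Support for this comes from one strain, so check your brightness against promoterless cells and your decay with a translation block. It will resolve hours, though not minutes.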